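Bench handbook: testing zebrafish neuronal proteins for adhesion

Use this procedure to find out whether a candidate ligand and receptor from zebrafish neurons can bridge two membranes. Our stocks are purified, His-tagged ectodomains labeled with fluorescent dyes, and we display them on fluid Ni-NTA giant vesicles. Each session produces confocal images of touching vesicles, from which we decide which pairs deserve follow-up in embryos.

The usual first move is to mix both populations and look for bright seams, but one protein may produce those unaided. Refolded, labeled class I MHC can, although that predicts nothing certain about ours.

1. Image each protein alone at assay loading in three preparations, because self-binding may be undocumented.
2. Subtract background, then divide seam intensity by both free-membrane intensities added together, because overlap alone then gives 1. Higher values suggest self-binding if lipid dye stays near 1.
3. Mix differently colored populations and score unlike pairs separately, so that self-binding is not counted as partnership.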